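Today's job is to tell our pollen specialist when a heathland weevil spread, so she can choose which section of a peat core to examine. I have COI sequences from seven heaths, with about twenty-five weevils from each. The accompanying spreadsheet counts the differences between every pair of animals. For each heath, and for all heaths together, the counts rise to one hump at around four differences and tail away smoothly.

Could a passing fit mislead me here? That happens when the mismatch distribution has two nonzero peaks and the spatial expansion model follows only the stronger. These weevils show one hump in the same place, locally and pooled, so there is no second peak to overlook. I'll fit the ordinary model in Arlequin and, provided it fits, take τ and its bootstrap interval. Multiplying by generation time and dividing by twice the whole-sequence mutation rate per generation gives years. I'll send her that range, allowing for plausible rates.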